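When you follow the viscosity of chewed cereal foods through simulated gastric digestion in a Rapid Visco Analyser, the paddle drags the chewed mass, or bolus, around the standard smooth cup and mixes it poorly. So don't assume that a trace from an unmodified cup describes a well-mixed digest. The dragging has only been reported in passing, and it isn't established why it happens, which foods are worst or how much it changes the readings.

Wall baffles are a workable way to get mixing with breads, crispbreads, extruded rye and porridge. Keep the standard paddle and attach three plastic strips, each 1 × 1 × 50 mm, vertically and evenly around the inside of the cup. They narrow the minimum gap from 1.9 mm to about 1 mm. Baffles alter the instrument's geometry, so treat viscosities as comparative.

These conditions work in the baffled cup:

1. Discard the chewer's first three boluses.
2. Measure each food's bolus dry matter and add water to reach about 25% solids.
3. Add simulated gastric fluid containing pepsin and adjust to pH 3, for a final 1:1 dilution and about 12.5% solids in 25 ml.
4. Stir at 120 rpm and 37 °C for 120 minutes, logging every second.

Read the baseline and spikes separately. In the baffled cup, the baseline falls within five minutes, then either holds steady or rises before levelling off. Compare foods by their final viscosity. Also expect brief spikes, which die out after about 20 to 90 minutes, depending on the food.

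The spikes may be large fragments catching between paddle and baffle, so their end is only a hint of disintegration speed. Spike duration does not track final particle size: a food that spikes longer sometimes ends finer. To measure final breakdown, neutralise with bicarbonate and wet-sieve the same day, using meshes from 3150 to 250 µm.

How either cup mixes isn't established for non-cereal foods, other speeds or other solids levels. Whatever your setup, stop a pilot run of each food early and look for a lump riding on the paddle. If any food drags in the smooth cup, fit baffles, confirm that it now mixes, and use that cup for every sample at fixed settings.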